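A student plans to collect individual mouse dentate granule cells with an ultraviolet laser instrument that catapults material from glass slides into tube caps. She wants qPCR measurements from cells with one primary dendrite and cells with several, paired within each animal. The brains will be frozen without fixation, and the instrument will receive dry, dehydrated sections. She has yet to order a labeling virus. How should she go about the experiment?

**1. What is the usual approach, and where does it fail?**

The usual approach is to fill neurons with GFP or mCherry and approve the labeling in fixed tissue. However, both soluble proteins become undetectable when fresh-frozen mouse brain sections are air-dried and treated with ethanol and xylene. Farnesylated GFP disappears as well, despite its lipid anchor. The loss occurs during slide preparation, so a catapulting instrument faces it just as any other capture system does.

**2. Which label should she order, and would that change if she needed only cell bodies?**

She should order ChR2-YFP or eNpHR3.0-YFP. Their signal survives because the fluorophore is fused to a transmembrane protein, leaving granule cell bodies and dendrites outlined. The construct must be a direct fusion, since a fluorophore expressed separately alongside an opsin is still soluble. These proteins are a working channel and pump, so she should not assume that transcription is unaffected.

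For cell bodies alone, she could first pilot soluble tdTomato or the more diffuse EGFP. That takes a complete procedure of embedding fresh, barely warming sections onto precooled slides, holding them frozen, and moving rapidly through 70%, 95% and 100% ethanol and xylene. She cannot count on it for dendrites.

**3. How should she prepare and select the cells?**

She should aim to label about a tenth of the granule cells, so that each dendrite can be assigned to its owner. One animal should be perfused with paraformaldehyde before freezing to confirm expression, and darkness there calls for troubleshooting expression and imaging. From the unfixed brains, she cuts 10–12 µm sections onto glass. Immediately before collection, she air-dries them for five minutes, gives them 30 seconds each in 75%, 95% and 100% ethanol, and finishes with one minute in xylene. She then counts primary dendrites from the YFP outlines and catapults the two classes into separate caps.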